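A lipid researcher would naturally assume that never-thawed plasma at −80°C stays as collected. Yet over months, apolipoprotein F leaves the LDL particles that carried it, and measuring those particles alone understates their original load.

Likewise, mouse blood resting on ice can lose arginine and gain ornithine within hours, probably through continued enzyme action. Tubes suffer unevenly, which defeats any fixed correction. In neither case does cold preserve the starting state.

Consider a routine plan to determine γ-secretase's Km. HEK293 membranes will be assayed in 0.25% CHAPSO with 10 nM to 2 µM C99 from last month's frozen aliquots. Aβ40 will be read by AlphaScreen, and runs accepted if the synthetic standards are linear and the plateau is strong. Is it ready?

This plan also relies on cold to arrest change, with C99 in place of the plasma or blood. Here the probable change is aggregation, which bridges beads and inflates small signals. Especially after a week frozen, C99 can give scattered, lagging or stepped low points, so an unreliable Km could pass both acceptance tests. Amend the plan as follows.

1. Purify C99 for each run, and begin reactions directly after neutralizing and quantifying it.
2. Read promptly, with C99 diluted below 5 nM and matched in the standards.
3. Serially dilute real reactions, especially those with little substrate.
4. Require agreement among dilution-corrected values. If no range passes, repeat with new C99.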